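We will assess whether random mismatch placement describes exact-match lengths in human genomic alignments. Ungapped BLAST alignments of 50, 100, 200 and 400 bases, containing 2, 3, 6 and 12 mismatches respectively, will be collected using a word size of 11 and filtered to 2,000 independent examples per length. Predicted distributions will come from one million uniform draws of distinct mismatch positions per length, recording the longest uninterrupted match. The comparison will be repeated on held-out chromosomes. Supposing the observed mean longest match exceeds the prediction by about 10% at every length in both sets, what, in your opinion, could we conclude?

The first concern is that BLAST only finds alignments containing an exact seed, which could enrich the sample for long matches. The size of that effect can be calculated. Two mismatches divide the 48 matching bases of a 50-base alignment into at most three runs, so the longest must be at least 16 bases. The corresponding minima for 100, 200 and 400 bases are 25, 28 and 30. Every possible arrangement therefore contains an 11-base seed, and the word size excludes none of them.

A second concern is that BLAST chooses its own endpoints, trimming terminal mismatches, whereas the simulation allows mismatches anywhere. Reported alignments consequently have at least a few matching bases at each end. This removes some arrangements in which mismatches crowd an end and leave one very long run, so it should slightly shorten the mean longest match. The effect is roughly a few percent at 50 bases and diminishes with length. It has the wrong direction and length dependence to explain a steady 10% excess.

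Sampling error is also too small. With a standard deviation of roughly a quarter to a third of the mean, 2,000 independent examples give a standard error below 1%, and a million draws add negligible uncertainty. Agreement on held-out chromosomes further argues against a peculiarity of one set of loci.

The supported conclusion is that uniform random placement systematically underpredicts the longest exact match in these alignments, which run about 10% longer than expected at 96 to 97% identity. Mismatches are more unevenly spaced than the model assumes, leaving longer uninterrupted stretches. Local variation in mutation rate, multinucleotide changes, selective constraint and gene conversion could all contribute, although this comparison does not distinguish them. The model remains a useful rough approximation, with a reproducible bias for this class of alignment.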